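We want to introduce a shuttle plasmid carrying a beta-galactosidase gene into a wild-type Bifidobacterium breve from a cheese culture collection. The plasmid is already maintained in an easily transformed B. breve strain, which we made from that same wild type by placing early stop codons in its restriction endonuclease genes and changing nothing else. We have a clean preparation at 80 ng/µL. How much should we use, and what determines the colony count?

Use the preparation you have, at 250 ng per 100 µL of competent wild-type cells. The reason follows from how a colony arises.

A plasmid must enter a cell, escape cutting, and replicate. Roughly, then, colonies = molecules entering × probability of escape × probability of establishment × fraction plated. For one construct and one batch of cells, the source mainly changes the escape term.

Escape depends on whether the recipient's restriction sites carry the right methyl groups. An unrelated donor, even within the species, can leave those sites exposed and may add targets for enzymes that cut methylated DNA. Its plasmid can therefore do worse than unmethylated DNA from dam⁻ dcm⁻ E. coli.

Your donor, however, is the recipient with only its endonucleases disabled. Its methyltransferase and specificity genes remain, so it marks the plasmid just as the wild type would. No change of host is needed.

Electroporate about 3.1 µL, recover, and select as usual, alongside a no-DNA control. Transformants per microgram then equal colonies ÷ (0.25 × fraction plated).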